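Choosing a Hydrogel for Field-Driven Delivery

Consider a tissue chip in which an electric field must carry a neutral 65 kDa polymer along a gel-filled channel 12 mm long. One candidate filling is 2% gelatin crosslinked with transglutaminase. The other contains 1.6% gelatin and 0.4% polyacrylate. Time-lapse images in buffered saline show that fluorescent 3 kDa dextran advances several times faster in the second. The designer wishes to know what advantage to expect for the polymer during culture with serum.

It seems reasonable to reuse the small dextran's ratio, since both gels are mostly water and any hindrance ought to cancel. However, apparent mobility depends on tracer size even at 2% polymer, and the dependence can run in opposite directions. Across this size range, be prepared for mobility to fall by about half in gelatin and rise by about half in the blend. The small tracer would then understate the advantage roughly threefold.

Gelatin probably sieves large molecules. Polyacrylate may disrupt crosslinking and open wider pores, and large molecules excluded from the slow, narrow routes could then outrun small ones. These explanations are unconfirmed.

1. Run 3, 10 and 70 kDa neutral dextrans in both gels, using at least three channels per gel. Including a size near the cargo's matters most.
2. Work in the culture medium, since serum-containing medium can reduce mobility in gelatin by a third or more.
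3. Measure each gel's resistance R, which varies with composition. Calculate the field as E = IR/L for current I and length L. Recheck R during long runs, because a rise may indicate polyacrylate loss.
4. Record front velocity with the field on, then for an equal period with it off to estimate diffusion. Apparent mobility is μ = (v_on − v_off)/E.
5. Plot μ against size and report a blend-to-gelatin ratio for each tracer.
6. For each gel, calculate S = μ_large/μ_small. Because ratio_large = ratio_small × S_blend/S_gelatin, one ratio serves both sizes only when the S values agree within error.

Describe size-dependent values as tracer transport rather than fluid velocity. If the largest dextran leads, test it for residual charge, but accept that the lead may be real. Charged cargo also undergoes electrophoresis, which this procedure does not capture.

These expectations rest on little evidence, and laboratories disagree. Verify the trends yourself, and remeasure whenever the polymer, density or crosslinking changes.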